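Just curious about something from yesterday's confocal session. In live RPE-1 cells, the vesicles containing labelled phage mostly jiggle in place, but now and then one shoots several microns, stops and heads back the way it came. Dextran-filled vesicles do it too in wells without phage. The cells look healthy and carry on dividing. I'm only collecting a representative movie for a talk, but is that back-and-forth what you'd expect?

Yes, that's normal endosome and lysosome behaviour. They spend much of their time tethered or hemmed in, then make brief runs along microtubules, often at around a micron per second. Each vesicle can carry both dynein, which generally pulls towards the cell centre, and kinesins, which pull outwards, hence the reversals. Seeing the same thing with dextran alone fits ordinary trafficking.

For the talk, try two to five frames per second for a minute or so, in a single plane near the thin cell edge, where runs stay in focus. Keep the cells at 37°C and the laser low, and add a scale bar and timestamp. Circling one good vesicle in the opening frame helps the audience catch it before it moves.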